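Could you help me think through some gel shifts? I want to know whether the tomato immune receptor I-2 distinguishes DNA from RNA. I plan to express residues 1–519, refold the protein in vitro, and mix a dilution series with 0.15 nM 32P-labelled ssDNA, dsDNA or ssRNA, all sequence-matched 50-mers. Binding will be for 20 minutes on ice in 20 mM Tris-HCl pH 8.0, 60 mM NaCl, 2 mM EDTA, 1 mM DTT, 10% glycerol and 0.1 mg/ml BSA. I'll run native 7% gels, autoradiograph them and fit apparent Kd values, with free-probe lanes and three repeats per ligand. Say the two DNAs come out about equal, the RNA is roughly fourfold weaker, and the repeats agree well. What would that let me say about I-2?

I picture the protein coming out of denaturant, with some molecules folding properly and others perhaps not. If the failures are simply inactive, they inflate all three apparent Kd values by the same factor, and the fourfold ratio survives. To create the preference, a misfolded species would have to dominate binding and itself favour both DNAs over RNA. I can't strictly exclude that, but I'd expect such material mostly to stick indiscriminately or hold probe in the wells. With discrete, saturable shifts, I wouldn't make it my explanation.

Next, the protein spends twenty minutes cold and reduced, with glycerol and BSA, which is gentle treatment. It has no added nucleotide and essentially no free magnesium, so I wouldn't assume it is in the ATP-bound signalling state. All three probes meet the same protein, though, so this limits the scope of the claim without biasing the comparison. At 0.15 nM, the probe also won't appreciably deplete the protein unless binding is extremely tight.

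The RNA, meanwhile, could meet a trace of ribonuclease from the preparation or BSA, and EDTA wouldn't stop every such enzyme. But the incubation is short and on ice, and enough cleavage to move the curve fourfold should show as smearing or faster-running label compared with the free-probe lane. If the RNA stays intact across the titration, I'd drop that concern.

So I'd say that refolded I-2 residues 1–519 bind both DNA and RNA in vitro, with a modest, roughly fourfold preference for DNA and no evident preference between single and double strands. The matched ssDNA and ssRNA give the cleanest comparison, corresponding to roughly 0.75 kcal/mol. That is real discrimination for this sequence under these conditions, although it doesn't establish what full-length I-2 binds in a tomato cell.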